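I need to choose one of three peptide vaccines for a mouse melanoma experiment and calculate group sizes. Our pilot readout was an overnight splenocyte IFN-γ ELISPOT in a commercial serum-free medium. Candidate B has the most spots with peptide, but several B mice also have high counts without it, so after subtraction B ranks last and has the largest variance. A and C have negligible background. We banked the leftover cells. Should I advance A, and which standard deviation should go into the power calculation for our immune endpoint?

Both the ranking and the variance could change with the medium. B may have primed cells that respond to one of its ingredients, even though A and C did not. If those cells also recognize the peptide, subtraction penalizes B, and uneven effects among mice can inflate its variance. No general correction factor exists.

Thaw cells from all three groups and test each mouse side by side in the commercial medium and protein-free RPMI. Supplement the RPMI only with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. In each medium, incubate 400,000 cells per well for at most 24 hours, alone or with 20 µg/mL irrelevant or matching peptide.

If B's background recurs in the commercial medium but disappears in RPMI with recall preserved, take every candidate's mean and standard deviation from the RPMI values for matching peptide minus no peptide. If recall disappears too, check viability and a positive control. If background remains in both, report it alongside the ranking. This artifact is sparsely documented, so retest before favoring or dropping B.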